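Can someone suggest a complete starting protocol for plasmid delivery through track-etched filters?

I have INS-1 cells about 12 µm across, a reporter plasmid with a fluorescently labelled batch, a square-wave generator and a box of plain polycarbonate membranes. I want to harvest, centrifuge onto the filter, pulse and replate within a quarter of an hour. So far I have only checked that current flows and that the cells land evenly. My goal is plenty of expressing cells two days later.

Most protocols start with whatever filter is available and increase the voltage until something enters, assuming that the spin has sealed the cells over the pores. On your schedule, that can fail even with good pulses. INS-1 cells receive very little plasmid on plain or PVP-coated polycarbonate, and fibronectin does not appear to fix it. Alumina improves delivery dramatically, probably by promoting early adhesion.

1. Prepare the surface, which matters most. Apply about 12 nm of alumina by atomic layer deposition at 90 °C. The pore diameter falls by twice that thickness.
2. Use nominal 200 nm pores at about 0.6% porosity. Going to 300 nm costs more cells, while lower porosity reaches fewer. Pores per cell ≈ porosity fraction × (cell diameter / pore diameter)², so yours is 0.006 × (12 / 0.2)², or about 22.
3. Centrifuge about 2,700 cells/mm² onto the filter for one minute at 200g.
4. Set it on labelled plasmid at 0.2 mg/ml in water. With a 0.5 mm electrode gap, give two 40-second trains of 200 µs pulses at 28 V and 40 Hz.
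5. Run your plain filters in parallel at the same delay, treating alumina as the positive control. Include untreated cells and a pulse-only sample.
6. Read the label immediately. If it is weak, look for clumping over the next few hours before increasing the voltage. For still higher uptake, consider alumina nanostraws with the floor between them coated too.
7. Reseed a known number, then measure expression and absolute cell count at 48 hours, because viability dyes miss detached cells. Losses beyond the pulse-only control suggest plasmid toxicity. Less DNA may help, though it can leave more cells untransfected.

This guidance rests on one cell line, and both the sealing mechanism and the dose dependence of toxicity are inferred. Use the pilot to establish your own efficiency.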